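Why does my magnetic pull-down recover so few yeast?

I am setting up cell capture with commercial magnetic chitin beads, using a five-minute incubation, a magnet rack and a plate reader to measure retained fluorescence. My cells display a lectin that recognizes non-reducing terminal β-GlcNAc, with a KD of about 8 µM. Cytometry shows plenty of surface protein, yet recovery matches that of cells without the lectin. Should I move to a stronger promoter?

Give the beads a partial chitinase digestion before changing the promoter. Your lectin needs chain tips, and intact chitin can have very few within reach. A single bond of that affinity is unlikely to hold a cell through washing, and extra lectin cannot form extra bonds without ligand. Cutting inside the chains supplies new tips.

Use an endo- and exochitinase mixture, for example from Trichoderma viride. A first guess, which needs optimizing, is 0.1–1 mg/mL at 25 °C and pH 6, with portions removed after 15, 60 and 240 minutes. Rinse them well on the magnet to clear competing soluble sugars.

Now repeat your pull-down with lectin-positive and lectin-negative cells on each portion and on undigested beads. Include 10 mM CaCl₂ if binding requires calcium. Adopt the lightest treatment that gives selective capture while the beads remain whole and collect normally. Look under a microscope too, since trapped clumps also fluoresce.

This advice extrapolates from one lectin and one bead product. A lectin-dependent gain after digestion, blocked by free GlcNAc, would support it for yours.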